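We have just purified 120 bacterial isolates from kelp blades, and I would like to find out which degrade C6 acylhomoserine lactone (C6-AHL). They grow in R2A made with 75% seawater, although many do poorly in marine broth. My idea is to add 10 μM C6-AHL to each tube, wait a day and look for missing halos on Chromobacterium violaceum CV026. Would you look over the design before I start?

Seawater R2A can erase the CV026 response to that dose even in an uninoculated tube, so your design could return 120 apparent degraders regardless of their abilities. Keep R2A for growth and do the AHL step in phosphate-buffered saline (PBS).

Begin by making sure that AHL still gives a strong halo after a day in sterile PBS. Test sterile R2A too, since the effect is poorly characterized, and skip the transfer only if it also passes.

Otherwise, harvest 0.5 mL of each turbid culture at 7,000 × g for 5 minutes. Discard all medium, wash once, and take up the cells in 0.5 mL PBS with 10 μM C6-AHL. Shake overnight at 30°C beside cell-free PBS with and without AHL. Check that the pH is under 7.5, plate the supernatants on CV026 and read a day later, provided the incubated AHL control turns clearly purple.

Be suspicious if nearly everything is positive. Follow up hits with boiled cells and mass spectrometry, and remember that secreted enzymes and salt-dependent degraders may be missed.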